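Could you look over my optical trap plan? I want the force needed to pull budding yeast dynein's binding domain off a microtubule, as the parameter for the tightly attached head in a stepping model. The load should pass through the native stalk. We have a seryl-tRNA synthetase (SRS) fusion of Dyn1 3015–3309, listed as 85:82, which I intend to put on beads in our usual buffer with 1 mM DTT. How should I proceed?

Use Dyn1 3019–3309 with a disulfide between K3077C and A3250C, and take the DTT out of your buffer.

Your present fusion would give the model a weak-state force. Binding is controlled by the alignment, or register, of the two stalk helices, and the four extra residues in 3015–3309 put it in the weak 89:82 register, whatever the listing says. It still binds microtubules, so you could collect convincing detachment events without noticing that they describe the wrong state.

1. Check the junctions of your plasmid against Dyn1, and identify the construct by its residue boundaries.

2. Rebuild the SRS fusion with 3019–3309. This is the true 85:82 register, the one associated with strong binding.

3. Introduce K3077C and A3250C, and form the disulfide in the purified protein. Correcting the boundary alone gives only a partial gain. Cross-linking gives full strong binding, roughly doubling the force needed for detachment.

4. Keep DTT, beta-mercaptoethanol and other reducing agents out of every solution the cross-linked protein meets, including those for storage, bead coating and trapping. They break the bond you depend on.

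5. Collect unbinding forces as you had planned. If you want a weak-state comparison, run 3015–3309 with the same pulling direction and loading rate, and record it as 89:82.

You may also come across a graft of Dyn1 3097–3220 onto SRS's own coiled coil. It binds microtubules about ninefold more tightly than your current fusion, recruits more of the partner She1, and is the default when only the binding domain is needed. Its affinity relative to the cross-linked fusion isn't established, but it lacks the native stalk you want to pull through, which settles the choice here.

Take the parameter for your tightly attached head from cross-linked 3019–3309.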